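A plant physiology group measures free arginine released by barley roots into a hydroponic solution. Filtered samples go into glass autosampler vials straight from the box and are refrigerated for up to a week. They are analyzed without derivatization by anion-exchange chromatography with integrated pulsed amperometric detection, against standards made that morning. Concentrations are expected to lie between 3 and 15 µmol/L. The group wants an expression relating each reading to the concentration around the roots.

Arginine is barely retained on this column, so its peak includes other early-eluting material, and unwashed glass supplies some even to pure water. Let b(t) be that contribution, expressed as arginine, after time t in the vial. The signal then represents approximately C + b(t), where C is the true concentration.

Fresh standards in the same glass contain only b(0). Calibration can cancel that much at best, leaving

reading ≈ C + b(t) − b(0).

Against standards in polypropylene, all of b(t) remains, giving a bias of 100 × b/C percent. Holding this below 5% requires C > 20b.

Expect b to be roughly half a µmol/L at first and two to three after a refrigerated week. The barley samples would therefore read high, although adsorption to glass would suggest the opposite.

Those sizes rest on little evidence, so measure b by injecting water from your own vials, both fresh and after the longest hold. Collect future samples, standards and blanks in polypropylene, and check the unplanted solution, alone and spiked, for other interference.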